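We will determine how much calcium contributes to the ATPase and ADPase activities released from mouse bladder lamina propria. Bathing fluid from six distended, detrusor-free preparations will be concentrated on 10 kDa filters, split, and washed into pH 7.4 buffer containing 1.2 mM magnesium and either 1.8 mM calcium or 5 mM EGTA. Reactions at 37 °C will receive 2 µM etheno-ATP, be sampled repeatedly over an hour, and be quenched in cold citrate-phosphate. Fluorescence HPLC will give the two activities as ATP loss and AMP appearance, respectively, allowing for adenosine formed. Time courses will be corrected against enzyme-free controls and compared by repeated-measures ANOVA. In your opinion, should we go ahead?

The comparison depends first on removing calcium without disturbing much else. EGTA binds some magnesium, but strongly prefers calcium, and a rough estimate leaves most of the 1.2 mM magnesium free at pH 7.4. Washing into the buffers limits the acid released by chelation. Filter losses should be similar between halves of each preparation, and the nucleotidases are far larger than the 10 kDa cutoff. Enzyme-free controls cover spontaneous hydrolysis, while counting adenosine allows for onward breakdown of AMP.

The harder problem is that ADPase receives no substrate of its own. Its etheno-ADP must first be made from etheno-ATP. If calcium removal slows that first step, ADP arrives later and AMP appearance falls, even if the ADPase is entirely indifferent to calcium. With only 2 µM starting substrate, the second step is probably well below saturation and so is sensitive to that supply. Clean blanks and consistent results across all six preparations would not reveal the error.

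AMP also need not come from free ADP. Any released ENPP-type enzyme can cleave ATP directly to AMP and pyrophosphate, and NTPDase1 can remove two phosphates with little release of the intermediate. Both are plausible in a crude tissue concentrate. Following the ADP peak and fitting a kinetic model would help, but these parallel routes would be difficult to separate reliably from a single starting substrate. ATP loss remains a fair measure of total ATP-degrading activity.

As written, there is a substantial risk of attributing calcium dependence to ADPase when it belongs to ATP breakdown. Go ahead with one change: run parallel reactions starting with 2 µM etheno-ADP in both buffers, and measure ADPase activity from early ADP loss. That should allow the calcium contribution to each activity to be assessed with good confidence.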